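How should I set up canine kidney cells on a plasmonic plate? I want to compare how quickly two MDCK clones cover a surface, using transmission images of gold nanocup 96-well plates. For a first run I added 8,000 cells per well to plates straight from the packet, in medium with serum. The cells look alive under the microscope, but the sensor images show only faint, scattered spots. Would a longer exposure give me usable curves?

Probably not. The sensor detects material right next to the gold, and extra exposure cannot bring poorly spread cells closer. Work on adhesion first, then density.

Try a thin film of polyethyleneimine (PEI), whose positive charge encourages spreading. With Caco-2 it tends to outperform bare gold, poly-L-lysine and collagen IV. Add 50 µL of sterile 100 µg/mL solution to each well and blank, leave for two hours at 37°C, and rinse twice with sterile water, as unbound PEI harms cells. Take your baseline in warm medium afterwards. Then seed 20,000 cells in 100 µL, since 10,000 or fewer can leave the signal sparse. Image every 15 minutes for 72 hours, subtracting the mean cell-free background.

Those are Caco-2 settings, and experience differs among labs, so run an MDCK pilot. Compare coatings with bare gold, vary cell number, and pick the lowest PEI dose that gives a saturated, reproducible signal from healthy cells. Keep some uncoated wells in the final comparison in case PEI hides an adhesion difference between your clones.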